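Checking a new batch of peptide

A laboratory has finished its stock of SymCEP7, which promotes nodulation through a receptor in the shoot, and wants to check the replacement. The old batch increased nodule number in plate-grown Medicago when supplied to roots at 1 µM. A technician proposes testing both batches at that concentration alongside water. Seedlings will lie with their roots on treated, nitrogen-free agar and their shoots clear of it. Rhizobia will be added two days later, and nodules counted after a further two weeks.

The proposal is sound. A familiar concentration needs recalibrating when the peptide is moved from the root directly onto the shoot. That route bypasses the root endodermis, which probably explains why 1 µM SymCEP7 on cotyledon petioles reduces and delays nodulation, while 10 pM to 10 nM promotes it. Here only the roots touch the peptide. Although the receptor acts in the shoot, the peptide reaches it by the same route for which the dose was established.

Keep 1 µM, and keep the two-day pretreatment, since the peptide takes about 48 hours to appear in the root vasculature. Assign about 24 seedlings to each of the three treatments, spread over several plates, and randomise plate positions. Inoculate them together and count nodules at 14 days. Compare each batch with water, allowing for plants that share a plate, and estimate the difference between batches with a confidence interval. Repeat independently. If the old batch promotes nodulation and the new one does not, check the new stock's concentration and quality.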